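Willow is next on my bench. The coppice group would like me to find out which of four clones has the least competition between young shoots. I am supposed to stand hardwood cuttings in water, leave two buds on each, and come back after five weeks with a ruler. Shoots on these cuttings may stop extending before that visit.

Most people would start by dividing the longer shoot by the total of the two, then pick the clone closest to 0.5. That would do if the group only wanted evenly matched shoots, but they are asking about competition.

I know that in Arabidopsis SIP1pin1smxl678 explants the first bud often dominates and then quits, after which the second grows and drags this ratio down. I cannot assume that of willow, but if it carries over, I could nominate a clone whose shoots were very unequal for weeks.

I will therefore tag the upper and lower buds and read both daily for the five weeks. Each cutting gets a graph of upper against lower length, with the points joined by date. Shoots extending together will draw a diagonal. A relay will draw a line along one axis that later heads toward the diagonal. Cuttings with no growing bud stay out of the ratios, and I will give the percentage active separately.

If I find no relays, the final ratios stand. Otherwise the group gets graphs and ratios together, and I will nominate no clone on a low ratio alone.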